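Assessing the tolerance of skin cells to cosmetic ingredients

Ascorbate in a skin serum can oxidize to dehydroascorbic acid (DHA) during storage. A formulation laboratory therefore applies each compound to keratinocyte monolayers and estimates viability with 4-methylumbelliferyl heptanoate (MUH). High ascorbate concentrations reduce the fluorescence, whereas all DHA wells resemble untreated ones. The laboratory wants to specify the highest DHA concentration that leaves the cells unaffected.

A no-effect concentration requires a readout independent of esterase activity. MUH reflects cell number only if each cell's activity remains constant, and agreement for ascorbate does not establish this for DHA. In glioblastoma cultures, MUH can overlook a DHA-induced deficit approaching half the cell mass. Whether keratinocytes share this behavior must be checked directly.

The check is to stain the same wells for protein with sulforhodamine B (SRB). Following the fluorescence reading, monolayers are washed twice with cold PBS, fixed in 10% trichloroacetic acid (30 minutes, 4 °C), rinsed four times in water and dried. They are stained with 0.4% SRB in 1% acetic acid for 10–30 minutes, rinsed in 1% acetic acid and dried. Bound dye is dissolved in 10 mM Tris base and read at 520 nm, subtracting 620 nm.

Both assays are reported as blank-subtracted percentages of control at every dose, alongside counts from parallel wells. Where SRB and counts decline without MUH, they determine the limit. MUH alone becomes acceptable once it matches counts for these cells, compounds and doses.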